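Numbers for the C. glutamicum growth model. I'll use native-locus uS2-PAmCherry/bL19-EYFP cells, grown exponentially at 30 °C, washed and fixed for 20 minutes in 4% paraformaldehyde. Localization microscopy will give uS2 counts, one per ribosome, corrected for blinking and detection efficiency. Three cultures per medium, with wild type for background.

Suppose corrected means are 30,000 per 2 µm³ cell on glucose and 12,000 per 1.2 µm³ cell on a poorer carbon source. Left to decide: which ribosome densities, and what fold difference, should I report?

Following uS2 from synthesis to count, the first question is whether it ends up in ribosomes. With the fusion at the native locus, there is no untagged copy to compete with it, and uS2 is essential for normal translation, so growing cells should incorporate it efficiently. Some will be free or in assembling subunits, but these pools are usually small in exponential growth, roughly a few percent to a tenth. To create your density difference by itself, surplus uS2 would have to make up a third of the glucose count and almost none of the other. That is unlikely with native regulation. Free 30S subunits are counted too, which is appropriate for total ribosome content.

Next, the cells pass through washing and fixation. Ribosomes stay inside intact cells, and a routine wash is short compared with their turnover, so little should be lost. The tag must then mature and be detected. You have already corrected for detection and blinking, and any remaining growth-dependent difference in maturation should be modest and would tend to undercount the faster glucose cells. It would not produce their higher density.

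That leaves the division by volume. On glucose, 30,000 ribosomes in 2 µm³ gives 15,000 per µm³. On the poorer carbon source, 12,000 in 1.2 µm³ gives 10,000 per µm³.

Report 15,000 and 10,000 ribosomes per µm³, a 1.5-fold higher density on glucose. The per-cell difference is 2.5-fold, which combines that density increase with a 1.67-fold larger volume. Describe the values as total ribosome densities estimated from uS2 counts, and keep the actively translating fraction as a separate parameter if your model needs it.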